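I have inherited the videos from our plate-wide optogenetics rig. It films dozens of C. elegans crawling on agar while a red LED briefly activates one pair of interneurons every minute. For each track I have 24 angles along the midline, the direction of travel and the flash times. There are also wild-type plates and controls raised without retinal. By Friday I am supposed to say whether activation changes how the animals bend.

A crawler's shape is a travelling wave plus turning, and one tends to shrink as the other grows. If I just add up absolute angles, a flash that trades one for the other could look ineffective. I need two amplitudes.

I'll run PCA on wild-type angle vectors, turns included, and keep the leading two eigenworms, e₁ and e₂, for all plates. Each posture θ then gives a wave, u = (θ·e₁)e₁ + (θ·e₂)e₂, and a remainder, r = θ − u. Undulation is U = Σ|uᵢ| and turning is T = Σ|rᵢ|. I should see regular waves in u, and high T where tracks curve. Collisions will inflate T, so I'll inspect the extremes.

Flashes take the place of activity peaks here. Using only forward crawling, I'll average U, T and the original total around each flash, starting with two seconds either side, then compare animals with the no-retinal controls. Evoked reversals get their own analysis. Opposite changes would count as one finding, and both amplitudes may yet be flat.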